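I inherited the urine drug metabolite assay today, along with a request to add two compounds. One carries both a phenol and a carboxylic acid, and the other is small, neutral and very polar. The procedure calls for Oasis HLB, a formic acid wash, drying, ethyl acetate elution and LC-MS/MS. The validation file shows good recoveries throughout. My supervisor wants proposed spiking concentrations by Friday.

I could borrow the old recoveries, but that might put me out tenfold. With this wash and eluent, HLB can lose nearly all of certain phenolic acids while handling most compounds well. I will pencil in 10% for mine. Bond Elut Plexa might recover it completely, but could lose most of my polar neutral, so I cannot simply swap cartridges. The evidence is narrow, the cause is unproven, and acidity alone does not predict the loss. I have to measure it.

The sorbent comparison matters most, so it comes first. For each cartridge type I need pooled urine blanks, three aliquots spiked with the whole panel before extraction, and three spiked afterwards. I will divide the mean area of the first set by that of the second and multiply by 100. If the pool already contains a metabolite, I will spike its labeled analog. Anything far above 100% will send me looking for interference.

Next I will trace whatever is missing by analyzing the load effluent, the wash and a second elution with ammoniated methanol. Finding it in either early fraction means it was poorly retained. Finding it in the last means ethyl acetate left it behind, and HLB might still work with another eluent.

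I will then change the sorbent or eluent accordingly. Spiking more would only flatter my controls while patient samples stayed undetectable. If nothing suits both compounds, the one needing more sensitivity wins, and the other gets its own labeled standard.

With that settled, I can raise the methanol in the wash five percentage points at a time, stopping short of any analyte's decline.

Finally, I will check precision at low concentration and measure the matrix factor, which is post-extraction spike area over solvent standard area, in dilute and concentrated urines. Friday's spike levels will be based on recovery multiplied by that factor.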